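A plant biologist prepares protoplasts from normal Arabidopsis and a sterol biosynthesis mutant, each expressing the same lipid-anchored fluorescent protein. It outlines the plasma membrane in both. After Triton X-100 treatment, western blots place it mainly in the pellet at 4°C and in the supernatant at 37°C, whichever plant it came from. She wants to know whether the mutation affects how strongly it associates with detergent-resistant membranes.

**1. Do the matching blots establish equal strength of association?**

No. Each condition pushes the measurement to a limit. Chilled detergent can leave both loosely and tightly associated protein insoluble, whereas warm detergent frees both. A substantial defect could produce exactly these blots.

**2. What experiment would answer her question?**

She should add a temperature at which normal association mostly holds but a weaker one would fail. To locate it, she tests normal protoplasts at several settings and selects the onset of solubilization. About 20°C is a reasonable first guess, though it has little evidence behind it. She then extracts both genotypes in 1% Triton for 10 minutes at that fixed setting, using equilibrated buffer and a controlled block. From at least three independent preparations each, she compares background-subtracted pellet/soluble ratios with Welch's t-test.

**3. What would a lower mutant ratio at this setting alone mean?**

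The association would be weaker, though not lost, because it still survives cold extraction. The assay would not reveal whether lipids, binding partners or the protein's own anchor had changed.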